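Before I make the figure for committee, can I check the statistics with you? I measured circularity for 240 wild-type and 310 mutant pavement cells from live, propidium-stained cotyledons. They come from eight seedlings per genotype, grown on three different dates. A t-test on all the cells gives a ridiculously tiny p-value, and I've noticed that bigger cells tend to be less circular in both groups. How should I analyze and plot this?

Use seedlings as your replicates, giving eight per genotype. Cells from one seedling aren't independent, so your p-value is misleadingly small. Average circularity per seedling, then fit a linear model with genotype and date, reporting the difference and its 95% confidence interval.

Size matters because pavement cells become more lobed as they grow, so smaller mutant cells could look rounder for that reason alone. To compare at equal size, use lmerTest in R: circularity ~ genotype + log(area) + date + (1 | seedling). Give seedlings unique IDs, check that the size ranges overlap, and test whether slopes differ between genotypes.

For the figure, show cells as faint dots, overlaid with seedling means colored by date. Add a second panel of circularity against log area, with a line per genotype, and put all three sample counts in the legend.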